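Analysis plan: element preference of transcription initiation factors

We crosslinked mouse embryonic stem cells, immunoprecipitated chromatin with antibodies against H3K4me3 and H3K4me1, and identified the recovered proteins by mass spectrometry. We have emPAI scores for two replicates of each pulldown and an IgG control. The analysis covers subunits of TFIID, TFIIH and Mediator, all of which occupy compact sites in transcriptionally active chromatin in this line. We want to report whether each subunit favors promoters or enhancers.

We will call each subunit from its higher mean score, with H3K4me3 indicating promoter preference and H3K4me1 indicating enhancer preference. Only proteins whose replicate average is at least fivefold above IgG will enter the table, and the H3K4me3/H3K4me1 ratio will appear beside every call.

This rule can fail when a protein spreads around repressed promoters, as Polycomb proteins do. A pulldown reflects all the chromatin a protein occupies, and those broad regions carry similarly little of both marks. The scores then nearly tie, and PRC2 tends to be mislabeled as an enhancer binder. Our panel contains no PRC1 or PRC2 subunits, and its members occupy compact, active sites. The marks on their fragments should therefore represent the elements they bind, so the ordinary calls can stand without a Polycomb flag.

As usual, we will label any near tie ambiguous and compare calls with ChIP-seq where it exists. Each call will be reported as a preference, since a protein that favors enhancers often occupies promoters too.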